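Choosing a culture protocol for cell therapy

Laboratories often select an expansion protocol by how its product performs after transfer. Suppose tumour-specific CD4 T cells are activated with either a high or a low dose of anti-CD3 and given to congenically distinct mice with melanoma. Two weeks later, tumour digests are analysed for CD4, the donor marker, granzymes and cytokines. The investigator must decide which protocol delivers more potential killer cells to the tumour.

Rank the protocols by granzyme-positive cells per tumour, counted among all live singlets bearing the congenic marker. Examine CD4 only afterwards. Activated donors can yield abundant CD4-negative cells, which tend to be better killers and poorer cytokine co-producers. Strong stimulation may favour them, so a CD4 gate could make the more cytotoxic product look scarcer, less armed and more polyfunctional than it is, even reversing the ranking. Because the supporting evidence is limited, measure the negative fraction for each product in unstimulated samples, and confirm killing with sorted subsets before choosing.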